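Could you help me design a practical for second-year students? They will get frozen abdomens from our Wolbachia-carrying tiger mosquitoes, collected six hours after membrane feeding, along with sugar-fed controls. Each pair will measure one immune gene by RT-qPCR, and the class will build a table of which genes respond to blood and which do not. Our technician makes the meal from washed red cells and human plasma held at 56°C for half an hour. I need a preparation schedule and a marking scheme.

Add a third group, fed the same plasma left unheated. In this species at six hours, heating changes the expression of hundreds of genes, most of which are higher with unheated plasma, and it removes the rise in Wolbachia transcripts. Heating may act by destroying complement, or it may alter other plasma components that affect meal size or digestion. With your two groups, students could earn marks for calling a gene unresponsive when it does respond to blood.

Prepare and run the practical as follows.

1. Obtain one batch of screened plasma that the supplier has not heated. Divide it, hold half at 56°C for 30 minutes, and leave the other half unheated.
2. Mix 500 μL of each portion with 500 μL of the same washed red cells.
3. Divide one mosquito cohort among the two meals and sugar, feed them in the same session, and keep engorged females from the blood groups.
4. At six hours, freeze about four pools of five abdomens per diet.
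5. Extract RNA, treat it with DNase, and make enough cDNA for every student pair to test all twelve pools.
6. Have each pair measure its gene and a host reference such as RP49. One pair can measure Wolbachia groEL, reporting it as RNA, since a claim about bacterial numbers would need DNA qPCR.
7. Have students compare each meal with sugar, then compare the meals directly, giving fold changes with confidence intervals.

Most genes that respond to the unheated meal move the same way with the heated one, but each meal also gives responses not detected with the other, so keep both. Give the class table a separate column for each meal, and award full marks only to conclusions that name the meal and draw on all three groups.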